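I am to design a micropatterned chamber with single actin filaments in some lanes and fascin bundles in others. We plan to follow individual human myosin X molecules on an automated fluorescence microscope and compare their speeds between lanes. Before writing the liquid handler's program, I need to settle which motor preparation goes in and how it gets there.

My instinct is to order a forced dimer. A coiled-coil Kd of 0.6 µM implies about 2% dimer at 7 nM, and the intact motor autoinhibits as well. But those facts give the wrong forecast. In ordinary TIRF chambers, freshly diluted full-length human myosin X with an N-terminal mWasabi walks on both of my track types, with no zipper, cargo or lipid added. Patterned surfaces and robotic delivery go beyond that setting, so I will start from the same recipe and include a plain, hand-loaded chamber as a check.

I need baculovirus-expressed protein, made together with calmodulin and held at about 10 µM. The program's last action before injection will be dilution to 7 nM in motility buffer with 0.5 µM calmodulin, 50 mM KCl and 1 mM ATP at pH 7.0. Whether a delay would hurt is unsettled, but prompt loading works, so I will copy it.

Imaging will be at 30 °C. Runs last a few seconds, averaging around 2 µm on bundles and a little under 1 µm on filaments, so I want lanes many times longer. I am requesting the full-length protein.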